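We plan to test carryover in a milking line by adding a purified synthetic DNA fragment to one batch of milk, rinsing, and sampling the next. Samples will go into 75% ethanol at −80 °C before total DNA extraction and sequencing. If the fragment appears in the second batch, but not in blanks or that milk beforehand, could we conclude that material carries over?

Sequencing everything from a preserved sample can mean that enrichment was dismissed too soon, since anchored or enclosed molecules often endure lethal handling. Membrane-bound fluorescent proteins, for example, usually still shine in heat-killed worms. Similarly, bacteria in ethanol-stored milk can keep their DNA through host depletion, so skipping it needlessly costs sensitivity.

But your tracer is free DNA, with nothing around it. The nuclease used in depletion would destroy it, with or without ethanol. Total extraction is the correct preparation, so run it as planned and read that result as carryover between batches.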